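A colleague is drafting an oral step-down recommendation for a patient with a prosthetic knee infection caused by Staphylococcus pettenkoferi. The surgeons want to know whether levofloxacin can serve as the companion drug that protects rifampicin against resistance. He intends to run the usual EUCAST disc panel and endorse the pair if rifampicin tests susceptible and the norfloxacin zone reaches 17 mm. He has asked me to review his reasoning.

The recommendation needs one more measurement. Levofloxacin-resistant S. pettenkoferi can pass the 17 mm norfloxacin screen, so his plan could leave rifampicin without an active partner. Although the screen is right for most isolates, even a wide zone is not a validated reason to skip direct testing. He should measure the levofloxacin minimum inhibitory concentration (MIC) by broth microdilution. Above 1 mg/L means resistant and calls for another companion drug. He should endorse levofloxacin, at increased exposure, only with a measured MIC of 1 mg/L or less.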